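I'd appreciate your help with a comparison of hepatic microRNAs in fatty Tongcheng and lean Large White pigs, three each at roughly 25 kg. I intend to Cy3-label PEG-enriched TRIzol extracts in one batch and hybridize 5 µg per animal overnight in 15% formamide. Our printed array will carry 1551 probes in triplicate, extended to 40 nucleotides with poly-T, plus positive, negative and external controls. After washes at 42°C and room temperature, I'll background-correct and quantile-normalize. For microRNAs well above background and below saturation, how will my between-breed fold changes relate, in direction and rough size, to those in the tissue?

Each fold change compares the same sequence on the same probe in two sets of livers. Sequence-dependent differences in PEG recovery, Cy3 labelling and hybridization can be large between microRNAs, but they apply to both breeds and largely cancel. The poly-T extension is also common to both, and enrichment removes most of the polyadenylated messenger RNA that might bind it.

Cross-hybridization cancels less well because it adds signal. Under these conditions, relatives differing by a nucleotide, such as let-7 members, may partly share probes. As a rough illustration, an unchanged contribution equal to the lower breed's specific signal would turn a true twofold difference into 1.5-fold. Reversal would require a dominant relative changing the other way, which should be exceptional among strong signals.

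Equal loading and quantile normalization also assume that the breeds have similar overall microRNA content and distributions. A global shift would be removed, but it would have to approach the size of an individual change to erase it. That is unlikely in the same organ from healthy young pigs. Tongcheng fatness at 25 kg is also unlikely to alter extraction appreciably, since lipid partitions away from RNA in TRIzol.

For microRNAs within the stated signal range, the fold changes should therefore generally match the tissue in direction and approximate size, with some compression. A true twofold difference might read as roughly 1.5- to twofold, with larger differences understated more. Results for nearly identical relatives are best read at family level.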